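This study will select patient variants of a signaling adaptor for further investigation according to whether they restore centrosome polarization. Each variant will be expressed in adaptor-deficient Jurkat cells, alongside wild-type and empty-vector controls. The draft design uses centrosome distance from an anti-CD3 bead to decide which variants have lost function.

Variant calls will rest on a flat-surface assay, since Jurkat cells can internalize anti-CD3 beads and an enclosed bead near the centrosome could be mistaken for rescue. We will not presume that such events are rare enough to exclude.

Each line will be stimulated on glass presenting anti-CD3. All cells in random z-stack fields, totaling at least 70 per line, will be assessed for a centrosome both centered and at the glass in xz and yz views. Variants that reproducibly polarize less often than wild type on this surface will advance.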